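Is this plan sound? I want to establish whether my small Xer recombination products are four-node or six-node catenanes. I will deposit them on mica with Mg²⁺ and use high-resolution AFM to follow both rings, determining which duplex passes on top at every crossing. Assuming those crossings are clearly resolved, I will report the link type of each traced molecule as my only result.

Yes, it is sound. Trouble arises when openness is used to judge supercoiling, since small right-handed Xer catenanes can look more open supercoiled than nicked after Mg²⁺ deposition. You are reading link type, which deposition cannot change because it cannot pass one duplex through another.

Trace each ring, mark the overpasses and underpasses, and simplify the diagram to remove crossings caused merely by folding or overlap. Leave any ambiguous molecule unassigned. Then go ahead and report the link type of each resolved molecule from its simplified diagram.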